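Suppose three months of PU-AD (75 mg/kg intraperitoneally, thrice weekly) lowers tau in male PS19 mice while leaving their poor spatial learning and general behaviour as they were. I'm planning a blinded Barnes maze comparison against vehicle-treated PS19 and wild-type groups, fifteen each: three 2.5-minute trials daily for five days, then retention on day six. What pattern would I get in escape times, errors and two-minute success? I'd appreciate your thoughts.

The detail that stands out is that PS19 mice develop hindlimb weakness as they age, and both escape time and two-minute success depend on how well a mouse moves. To distort your treatment comparison, though, PU-AD would have to change mobility or motivation. You have stipulated that general behaviour is unchanged, so any slowing is shared by both PS19 groups. It could widen their latency gap from wild type, but it would not create a drug effect, and error counts depend much less on speed.

You should therefore see the two PS19 groups overlapping, with both performing worse than wild type.

Escape times will probably be long in all groups on day one, with some trials reaching the 150-second limit. Wild-type times should then fall steeply, while both PS19 curves decline more slowly and remain higher. The separation should be clearest over roughly days three to five.

Errors should follow the same pattern. Wild-type mice will visit fewer wrong holes as they learn to head for the target, whereas treated and vehicle PS19 mice will rely more on serial or random searching and make similar numbers of mistakes.

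Two-minute success should rise towards nearly all trials in wild types and lag in both PS19 groups. It is the coarsest measure, so the gap may narrow late in training if impaired mice find the hole by checking each in turn.

On day six, wild types should still reach the target sooner and with fewer errors, with no retention advantage expected from PU-AD. With fifteen mice per group, the PS19 means will differ somewhat by chance, so report the treatment difference with its confidence interval, using the mouse as the unit. The result would be lower tau without a detectable rescue of spatial learning under this regimen.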